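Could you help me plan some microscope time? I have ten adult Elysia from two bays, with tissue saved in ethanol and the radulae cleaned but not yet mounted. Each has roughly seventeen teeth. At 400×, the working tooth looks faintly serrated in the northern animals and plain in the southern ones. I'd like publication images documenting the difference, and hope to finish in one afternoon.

Book longer, because you have up to about 170 teeth to inspect. A southern slug with a plain working tooth may carry denticles elsewhere, even far down the descending limb, and light optics can miss fine ones altogether.

1. Set each radula on its side for SEM and make an overview map, counting away from the working tooth each way.
2. Spend most of your time on close-ups along all exposed, fully formed blades, ascending, working and descending. Finish each radula even if it seems uniform.
3. Mark every position as denticulate, smooth or unscorable, with any damage. Recheck plain edges at another tilt. Debris, overlap or breakage makes an edge unscorable.
4. Tabulate how many scorable teeth have denticles, by slug and limb, and give your resolution.
5. Publish both states from any mixed radula, labelled by position.

Mixed animals would be a finding in themselves, and would mean this feature cannot separate your populations as species by itself. Bring in your saved tissue and the soft anatomy. Too few radulae have been surveyed to predict whether yours will be mixed.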